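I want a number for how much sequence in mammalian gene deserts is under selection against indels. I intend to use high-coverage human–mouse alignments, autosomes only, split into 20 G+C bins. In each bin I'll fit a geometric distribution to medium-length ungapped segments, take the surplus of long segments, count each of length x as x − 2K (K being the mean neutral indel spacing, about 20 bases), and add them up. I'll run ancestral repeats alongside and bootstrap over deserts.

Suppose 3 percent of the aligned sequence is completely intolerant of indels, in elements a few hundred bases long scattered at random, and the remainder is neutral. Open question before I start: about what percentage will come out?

What we actually measure is the distance between successive indels. With no constraint, those distances should be geometric within each bin, leaving essentially no surplus. Now we insert an intolerant element of, say, 300 bases. Its ungapped segment extends to the nearest indel on each side. Because the geometric distribution is memoryless, each extension averages K, so the segment averages 340 bases and subtracting 2K returns 300.

Could neighbouring elements share flanks, so that we subtract too much? That would matter if they were tightly clustered. But at 3 percent coverage, randomly scattered 300-base elements lie roughly 10,000 bases apart. The chance of a neighbour within a few tens of bases is below one percent, so the effect is negligible.

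Could neutral sequence supply or hide the surplus? With a mean spacing of 20, a neutral segment exceeds 300 bases with a probability of roughly three in ten million. Our elements therefore stand far beyond both the neutral tail and the medium lengths used for fitting. Regional variation in indel rate could fatten that tail, but producing many segments this long would take rates several times lower than average. G+C binning and excluding sex chromosomes reduce such variation, and ancestral repeats should reveal any substantial remainder.

We should get about 3 percent of the aligned sequence, with ancestral repeats near zero wherever they are free of these elements. For long, isolated, completely intolerant elements, 2K is the appropriate correction.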